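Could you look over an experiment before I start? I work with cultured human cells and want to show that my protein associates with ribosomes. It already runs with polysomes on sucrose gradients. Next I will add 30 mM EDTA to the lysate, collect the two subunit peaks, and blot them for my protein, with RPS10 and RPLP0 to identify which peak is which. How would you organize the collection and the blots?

The pairing of RPS10 with EDTA is what catches my eye. That dose appears to strip it almost completely from human small subunits, so your peak could blot blank. RPLP0 partly leaves the large subunit too.

Collect everything, including the loading zone, from treated and untreated gradients. Identify the subunits in each by 18S and 28S rRNA, then blot all fractions beside input. Trust only markers that track their rRNA. Look for RPS10 at the top to confirm its release, since the evidence comes from just one cell line.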